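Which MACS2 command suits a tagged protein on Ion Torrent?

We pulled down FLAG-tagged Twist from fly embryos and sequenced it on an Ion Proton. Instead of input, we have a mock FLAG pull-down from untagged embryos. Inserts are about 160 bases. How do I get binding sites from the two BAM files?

Best answer: Run `macs2 callpeak -t twist.bam -g dm --nomodel --extsize 160 -q 0.05` twice under different `-n` names, once adding `-c mock.bam`. On any sequencer, the control supplies MACS2's local background, so a sparse mock can lower the bar and multiply weak calls. Evidence for your design is thin, so inspect the peaks gained with the mock separately. If they barely exceed their flanks and have no more Twist motifs than matched random regions, use the no-control list without sites showing obvious mock pileups. If they look convincing, or the mock mostly removes artifacts, keep it.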